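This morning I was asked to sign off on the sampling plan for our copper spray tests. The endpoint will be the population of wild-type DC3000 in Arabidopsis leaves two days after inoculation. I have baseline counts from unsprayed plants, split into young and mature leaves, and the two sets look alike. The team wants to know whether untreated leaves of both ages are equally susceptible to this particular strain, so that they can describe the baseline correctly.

A rushed verdict that these counts are unusable would send the team after a question they never asked. I do know when matching DC3000 populations mislead: it happens when someone takes them as proof of equal basal resistance. Coronatine probably blunts the stronger salicylic acid defenses of mature leaves, and exposing that difference takes a coronatine-deficient mutant tested alongside the parent.

Here, though, susceptibility to the wild type is the very thing we want to know. Whatever that strain does to host defenses belongs in the answer. Its counts are the right measure, and I have no reason to request a mutant.

I'll confirm that the starting loads agreed, take logs of the final CFU/cm², and put a confidence interval on the difference between ages, respecting which leaves shared a plant. Since the age pattern isn't consistent from lab to lab, I'll also inspect each of our sowings separately. Provided the interval rules out a gap that matters for the spray tests, I'll sign off with the statement that untreated leaves of both ages support comparable wild-type growth.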